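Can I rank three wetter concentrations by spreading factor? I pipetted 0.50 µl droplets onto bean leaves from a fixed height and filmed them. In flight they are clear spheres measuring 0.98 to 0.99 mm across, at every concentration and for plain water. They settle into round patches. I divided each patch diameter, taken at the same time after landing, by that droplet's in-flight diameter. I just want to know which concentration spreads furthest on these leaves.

Your in-flight diameters are just what 0.50 µl of liquid should give. A sphere of volume V has diameter (6V/π)^(1/3), and since 1 µl is 1 mm³, yours comes to 0.985 mm. Every treatment matches that, as does water, so yes, use the ordinary spreading factor.

The ratio becomes misleading when pipetting traps air in surfactant droplets, which can happen more often at higher concentrations. Those droplets look larger than their liquid volume allows, and dividing by the swollen diameter marks them down. In that case you would rank by wetted area and take any reference diameter from the volume. Your droplets are clear and show no excess size, so there is nothing to correct.

Keep β = D/D₀ for each droplet, report the mean and its uncertainty for each concentration, and rank on that. With equal starting diameters and round patches, area would tell the same story. Give the change at each concentration step too, since extra wetter may bring diminishing returns, and confine the conclusion to pipetted droplets on these leaves.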